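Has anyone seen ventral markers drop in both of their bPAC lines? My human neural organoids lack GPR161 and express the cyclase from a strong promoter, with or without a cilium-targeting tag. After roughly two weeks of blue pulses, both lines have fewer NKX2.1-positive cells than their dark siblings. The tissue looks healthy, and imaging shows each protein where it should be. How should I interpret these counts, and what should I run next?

Counts like these arise because GPR161 loss releases Hedgehog signalling, and prolonged cAMP elevation suppresses it again. In these organoids, ciliary bPAC, cytosolic bPAC and forskolin can all restore dorsal fate. Sustained production may overwhelm the separation between compartments, although that explanation is untested.

Treat your untagged line as a second active treatment. Discarding it as a failed control, because cytosolic cAMP appears ineffective in zebrafish and cultured cells, would make ciliary rescue look more specific than it is.

First, illuminate the parental mutant to rule out an effect of light alone, and give other parental cultures continuous 500 nM forskolin to confirm that global cAMP rescues. Compare dark lines with the parent, using the less leaky F198Y variant and 660 nm handling light.

Next, calculate each construct's dark-minus-light ventral fraction and estimate the construct-by-light interaction with its confidence interval. A nonsignificant interaction does not establish equal potency.

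Finally, titrate light or expression downwards while measuring ciliary and cytosolic cAMP. Little is known about this comparison in organoids, and weaker or briefer stimulation may still reveal ciliary specificity.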